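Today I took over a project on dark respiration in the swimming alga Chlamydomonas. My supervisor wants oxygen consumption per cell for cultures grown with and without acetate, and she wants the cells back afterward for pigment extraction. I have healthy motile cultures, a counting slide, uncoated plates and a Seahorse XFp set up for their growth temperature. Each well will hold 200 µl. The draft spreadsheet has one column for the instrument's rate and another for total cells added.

I must base both loading and normalization on the cells inside the 2 µl measuring chamber. For an even suspension, cells measured = cells loaded × 2/200. A load chosen as though the algae were attached would deliver only a hundredth of the intended signal, and the spreadsheet would understate respiration per cell by the same factor.

I can keep them swimming and recoverable by concentrating them. Mouse sperm can be measured this way at eight million per well, with mixing replenishing oxygen between readings. Algae differ in size and demand, so I cannot simply borrow that number. I will run a broad dilution series with two blanks, mixing for two minutes, waiting for one and reading for three. An acceptable density must give clear, stable rates and complete oxygen recovery in both culture conditions.

At the end, I will mix each well, fix and count 10 µl, and divide the rate by (cells per µl × 2 µl). I also need to inspect their distribution. Algae collecting at the bottom would inflate my answer, while algae gathering near the surface would lower it.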